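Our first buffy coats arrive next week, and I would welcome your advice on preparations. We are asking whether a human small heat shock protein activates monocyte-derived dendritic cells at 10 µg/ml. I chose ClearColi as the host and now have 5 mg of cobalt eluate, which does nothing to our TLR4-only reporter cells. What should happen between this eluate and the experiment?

Most people would exchange the buffer and start, trusting the strain and the reporter. Yet such eluates can contain other bacterial stimulants that mimic modest maturation. Polymyxin B resin can cut that activity sharply, perhaps because lipoproteins accompany lipid IVA onto the beads.

First, dialyze into 150 mM NaCl with phosphate, pH 7.4, and set the concentration to 1 mg/ml. Hold back a reference sample. Rinse 100 µl of resin twice with endotoxin-free PBS and rotate it with 0.5 mg of protein for 8 hours at room temperature. Separate, sterile-filter and measure what remains. Experience across proteins is slim, so scale up only if yours survives well.

Second, obtain THP-1 NF-κB reporters engineered with TLR4, MD2 and CD14. The parental line may give false reassurance even when its lipopeptide control looks excellent. Titrate reference and treated protein at identical concentrations around 10 µg/ml, and proceed once the treated sample resembles buffer there.

Finally, confirm any dendritic cell activation with a mammalian-expressed version before crediting your protein.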